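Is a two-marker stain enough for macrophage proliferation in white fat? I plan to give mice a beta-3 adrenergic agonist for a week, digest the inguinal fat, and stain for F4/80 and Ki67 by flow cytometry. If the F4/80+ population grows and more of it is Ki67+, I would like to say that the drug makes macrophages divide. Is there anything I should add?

Most people would gate on F4/80 and call the Ki67+ events dividing macrophages. However, in mouse brown fat after four days at 6 °C, new macrophages accumulate while immune proliferation transcripts lie mostly in dendritic cells, some expressing the F4/80 gene. That pattern isn't established for your depot or drug, so identify your own cycling cells. Single-cell RNA sequencing works: separate dendritic cells from macrophages by their own markers, then see which clusters carry Mki67 and Birc5. If you keep the two-marker stain, report cycling and counts as "F4/80+ myeloid cells".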